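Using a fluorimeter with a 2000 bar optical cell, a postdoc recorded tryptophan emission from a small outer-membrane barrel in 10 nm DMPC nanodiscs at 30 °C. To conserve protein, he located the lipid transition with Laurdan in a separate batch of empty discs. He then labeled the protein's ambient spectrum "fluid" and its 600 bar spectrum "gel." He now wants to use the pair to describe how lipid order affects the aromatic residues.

Both spectra probably come from mostly fluid discs. An embedded barrel hinders the ordering of the few lipid shells around it, whichever instrument is watching. Empty DMPC discs should gel near 60 × (30 − 25) = 300 bar, but a small protein can add 600–650 bar, moving the midpoint to around 900–950 bar.

He needs to calibrate on discs that contain the barrel, since that offset is only a starting guess from one system. He should add Laurdan to a loaded aliquot, step to about 1500 bar in 100 bar increments, and allow 15 minutes per step. The inflection in generalized polarization marks the midpoint. A true transition will shift upward in a warmer run and be absent in a low-melting unsaturated lipid.

He can then compare tryptophan spectra taken well to either side of that midpoint. Even then, the aromatic residues may not touch gelled lipid. Simulations indicate that the innermost two shells remain largely disordered, which an averaged Laurdan signal cannot settle.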